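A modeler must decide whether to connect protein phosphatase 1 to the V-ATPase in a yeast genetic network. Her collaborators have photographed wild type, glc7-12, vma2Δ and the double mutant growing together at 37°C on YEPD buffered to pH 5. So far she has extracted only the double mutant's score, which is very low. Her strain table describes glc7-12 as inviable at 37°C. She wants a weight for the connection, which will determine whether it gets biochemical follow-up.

The weight follows from how growth on a plate comes about.

First, fitness depends on genotype, medium and temperature together. Define W as a strain's growth divided by wild-type growth on the same plate. Call the values A for glc7-12, B for vma2Δ and D for the double mutant.

Second, suppose the mutations act independently. One leaves a fraction A of normal fitness, and the other leaves a fraction B of that remainder. The expected double mutant fitness is then A × B, and the connection's weight is the departure from it:

ε = D − A × B.

Third, consider where A comes from, since this decides the answer. The strain table suggests A = 0, which gives ε = D. That can never be negative, so even a dead double mutant would look unremarkable. But the table describes ordinary medium. On pH 5 YEPD, glc7-12 is suppressed and grows at 37°C, as does rsp5-1. The same medium favors vma mutants. Both A and B are therefore well above zero, and a very small D makes ε negative.

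To obtain the weight, she should proceed as follows.

1. Request glc7-12 and wild type on buffered and unbuffered YEPD at 25°C and 37°C. Suppression appears as mutant growth at 37°C only with buffer. Growth on both calls the strain or incubator into question.
2. Have the vma strains verified by poor growth at pH 7.5.
3. Measure A, B and D from the same pH 5 plate.
4. Calculate ε for independent spores isolated at 25°C, and retain the connection if it is consistently negative.

Suppression has only qualitative support, so she must measure A and cannot simply set it to one. The connection should carry its medium and temperature, and the follow-up must test phosphatase function directly.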